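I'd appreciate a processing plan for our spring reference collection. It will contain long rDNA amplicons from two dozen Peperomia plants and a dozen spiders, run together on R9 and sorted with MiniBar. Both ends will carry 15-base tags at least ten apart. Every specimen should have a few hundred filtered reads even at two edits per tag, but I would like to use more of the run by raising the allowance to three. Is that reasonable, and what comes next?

Yes, that is a reasonable way to use more of your data. The trouble with relaxed matching in this kind of pool comes at four edits, where taxa become mixed within samples and average plant consensus error climbs from about 0.2% to about 2%. You are stopping at three, with well-covered specimens. Under those conditions, expect roughly 70% more reads than at two, with no detectable loss of accuracy.

1. Give MiniBar the sample sheet, require a matching tag at both ends, and set the tag allowance to three edits.
2. Retain reads with quality above 13 and, for these long amplicons, length above 3 kb.
3. Count what remains for each specimen. The floor is 30 reads and the planning target is 100 or more, so you should have ample room.
4. Build a draft consensus for each specimen and polish it, for example with Allele Wrangler followed by RACON. Most ordinary read errors will be outvoted.
5. Do the routine confirmation that goes with adopting three edits. Sort the same run at two and four as well, tally reads assigned to unused tag pairs or wrong taxa, and compare equal-depth consensuses with a few independent references. Three should sit below any jump. If a spider has many non-spider reads even at two edits, those may be co-amplified material such as mites.
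6. Use those same reference specimens to check depth. Draw repeated subsamples of, say, 30, 50, 100, 200 and 400 reads, and see where error levels off. If it is still falling at your full depth, get further reads by sequencing more.

Go ahead with three edits and keep the extra reads.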